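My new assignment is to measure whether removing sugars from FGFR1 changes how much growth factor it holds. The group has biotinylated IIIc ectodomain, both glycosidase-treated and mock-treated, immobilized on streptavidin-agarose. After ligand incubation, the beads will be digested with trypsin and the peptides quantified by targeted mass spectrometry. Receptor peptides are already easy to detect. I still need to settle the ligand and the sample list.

The usual choice would be FGF1, with ligand peptide intensity read as receptor binding, but FGF1 can adsorb strongly to streptavidin-agarose itself. Trypsin will digest it wherever it sits. Both preparations would gain the same extra signal, and I could wrongly conclude that the sugars hardly matter. A selective detector cannot fix that.

So I will begin with FGF2, although its higher basicity makes it sound stickier. Each sample gets 5 µg for one hour at 4°C, followed by washes containing 0.3% Nonidet P-40 and then PBS. I must clear the detergent thoroughly before mass spectrometry.

My list also needs matched, receptor-free beads given the same FGF2, washes and digestion. The resin effect is only thinly documented, and this blank tells me how our own beads behave. Provided it falls well below the mock-treated sample, I will calculate (sample FGF2 − blank FGF2) / receptor, using receptor peptides without glycosylation sites. Matching values will call for a ligand dilution series before I say anything about equal affinity.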